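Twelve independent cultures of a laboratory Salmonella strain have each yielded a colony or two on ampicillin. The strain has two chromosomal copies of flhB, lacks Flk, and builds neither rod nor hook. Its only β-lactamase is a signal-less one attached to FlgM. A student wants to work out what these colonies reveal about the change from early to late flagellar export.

Begin with what survival requires, which is β-lactamase in the periplasm by any route. For rare mutations, frequencies add:

f(resistant) = f(recessive flhB) + f(other flagellar) + f(bypass).

The duplication removes the first and much the largest term. The bypass share becomes f(bypass) / [f(other flagellar) + f(bypass)]. Bypasses include secY (prl) alleles, which let Sec accept the unaltered reporter. If the remaining terms are comparable, as limited evidence suggests, about half the colonies are artifacts.

Only bypasses survive without flagellar export. Therefore, delete fliP in each isolate and count those still resistant to get your own share. Examine these for secY changes and flgA signal-peptide fusions.

Now consider the flagellar term. Switching normally needs FliK to act on FlhB, and with no rod or hook, FliK presumably leaves too fast. A sluggish pore could supply the missing time, although that delay is inferred. Thus FliK dependence need not imply a structure. Sequence fliQ, fliP and fliR, then test the predictions: deleting fliK or restoring flk should each abolish resistance, and early FlgE-Bla export will usually be reduced.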